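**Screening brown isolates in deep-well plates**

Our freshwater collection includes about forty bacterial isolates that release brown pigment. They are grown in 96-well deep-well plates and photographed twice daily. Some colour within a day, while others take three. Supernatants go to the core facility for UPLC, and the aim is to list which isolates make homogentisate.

Such data usually come from one final harvest, which catches each well at a different stage of browning.

1. Sample each well at its own first colour, because homogentisate can nearly vanish within half a day while darkening continues.
2. Remove cells, add 100 µL of glacial acetic acid per mL, respin and freeze, to limit oxidation.
3. Regrow negative isolates and bracket their onset at intervals of 12 h or less. A late blank cannot exclude homogentisate, and this timing is established in few strains.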